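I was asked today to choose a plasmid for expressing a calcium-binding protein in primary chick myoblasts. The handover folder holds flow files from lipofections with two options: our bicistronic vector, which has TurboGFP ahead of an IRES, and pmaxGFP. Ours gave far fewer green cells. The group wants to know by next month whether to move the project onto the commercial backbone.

What would I need to recommend a move? I would need to know that the backbone caused the gap, and these files can't tell me, because the GFPs differ. It is tempting to treat such near relatives as equivalent. But exchanging the kit's aggregating GFP for TurboGFP can by itself dim the cells, and a dim myoblast lost in autofluorescence gets counted as untransfected. We could move everything and gain nothing.

So my main job is one piece of cloning. I'll put our reporter, with its exact translation start context, into the kit backbone. I should carry over the whole bicistronic insert so that position matches too. A first gene gives only about two-thirds of what it would alone, and I don't want to charge that loss to our backbone.

I'll call our vector A, the new clone B, and untouched pmaxGFP C. All three go into the myoblasts in equimolar amounts, with a nonfluorescent plasmid in a fourth well for setting the gate. Density, passaging and reagent can move the numbers twofold, so I'll repeat the full set on three days and only divide values obtained together.

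For percentage and intensity alike, A/B will give me the vector's contribution. B/C will give me the insert's, which here includes both the protein and the bicistronic layout. The folder contains only A/C, which is those two multiplied together.

If A and B come out level, with C above them, I'll advise staying put. If B beats A, I'll try changing our promoter and intron first.

I also want to see whether the green population runs into the negative peak, since that would make the percentages sensitive to brightness. I won't say anything about uptake without plasmid qPCR on isolated nuclei. Support for the reporter effect is slim, and I don't know its size in chick cells, so I'll rely on my own B/C.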